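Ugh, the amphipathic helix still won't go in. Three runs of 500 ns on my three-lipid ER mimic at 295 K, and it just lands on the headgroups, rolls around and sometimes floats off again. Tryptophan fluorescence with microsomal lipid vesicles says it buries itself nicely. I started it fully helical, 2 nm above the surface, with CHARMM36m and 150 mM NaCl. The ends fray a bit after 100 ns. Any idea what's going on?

My best bet is that insertion is simply too slow for these runs. Getting beneath the headgroups can take microseconds with CHARMM36m, and a tightly packed mimic makes it harder still. Some end fraying is normal.

The quickest test is to start with the helix already in. Lay it parallel to the surface, about 0.3 to 0.5 nm below the phosphate plane, hydrophobic face down. Put one in each leaflet to balance the area, release restraints over 20 to 50 ns, and run three 500 ns replicates. If it stays buried, slow entry is the likely explanation. If it comes out, suspect the lipids or the peptide's charge.

Three-lipid mimics often omit the polyunsaturated chains and diacylglycerol that give microsomal lipids their packing defects, and the PI that attracts cationic helices. Check tail order and lateral diffusion in your existing runs, especially if you used saturated lipids or lots of POPE, which melts near 298 K. A reasonable replacement is 55% PC, 25% PE, 10% PI, 5% PS and 5% cholesterol, with plenty of 18:2 and 20:4 chains for mammalian microsomes. Vesicles of your exact three lipids would be a useful check: if the tryptophan blue shift disappears, composition is the problem.

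Also match the termini and protonation to the experiment. Charged ends on a peptide that should be capped can keep it out, and a lower salt buffer would favour electrostatic binding more than your 150 mM NaCl does.

If you need to see entry itself, try 310 to 320 K with light helical restraints, or use the HMMM membrane in CHARMM-GUI and then convert to full lipids. Umbrella sampling along depth is the fallback, though it converges slowly. When comparing with fluorescence, measure tryptophan depth and water contacts, since a helix lying at glycerol level can give a strong blue shift without entering the core.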